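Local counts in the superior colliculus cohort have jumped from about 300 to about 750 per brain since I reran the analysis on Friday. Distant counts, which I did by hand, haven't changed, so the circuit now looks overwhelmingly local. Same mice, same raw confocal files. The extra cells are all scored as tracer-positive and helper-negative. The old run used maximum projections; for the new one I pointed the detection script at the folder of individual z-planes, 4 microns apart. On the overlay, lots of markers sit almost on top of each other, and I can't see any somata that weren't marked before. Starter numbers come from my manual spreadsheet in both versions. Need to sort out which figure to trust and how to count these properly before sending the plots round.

Trust the old figure for now. The new run is almost certainly counting each soma in two or three planes, as expected with 4 micron steps.

1. Confirm this by stepping through ten marker clusters, checking that each is one soma in consecutive planes.
2. Recount on intact stacks with Fiji's 3D Objects Counter, after checking voxel sizes. Alternatively, merge detections in adjacent planes within about 5 microns laterally.
3. Classify helper status once per merged cell, and check that your manual starters aren't also counted as inputs.
4. Validate against hand counts in three or four stacks, including a dense one.

Expect roughly 300, perhaps slightly more because projections merge overlapping cells. Don't just divide by 2.5, as duplication varies with soma size and brightness. Send the validated counts, or the old plots marked provisional.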